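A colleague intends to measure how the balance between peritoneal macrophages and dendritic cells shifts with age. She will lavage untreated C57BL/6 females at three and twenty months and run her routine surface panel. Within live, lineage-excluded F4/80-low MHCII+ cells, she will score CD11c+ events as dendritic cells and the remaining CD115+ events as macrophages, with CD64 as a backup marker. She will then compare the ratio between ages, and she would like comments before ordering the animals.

The plan needs one more stain. In young resting females, some CD115+ CD11c+ cells are true monocyte-derived macrophages, while the others are probably dendritic cells. Her rule moves those macrophages to the wrong side of the ratio, lowering the numerator and raising the denominator together. The CD64 backup will not catch this, as it does not partition the subset.

She should fix and permeabilize after her surface panel, stain for RELMα and judge positivity against a fluorescence-minus-one control. For the young group, the numerator becomes CD115+ CD11c− cells plus RELMα+ double-positive cells, and the denominator becomes CD115− CD11c+ cells. Double-positive cells that lack RELMα should appear on a line of their own as probable dendritic cells.

The split is supported in young adults but is not established in aged mice, so she should apply identical gates at twenty months and identify those fractions by staining pattern. Recalculating with the RELMα-negative fraction added to the macrophages will show whether her age comparison turns on those cells. I recommend ordering the animals along with the RELMα antibody, and presenting both versions of the ratio.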